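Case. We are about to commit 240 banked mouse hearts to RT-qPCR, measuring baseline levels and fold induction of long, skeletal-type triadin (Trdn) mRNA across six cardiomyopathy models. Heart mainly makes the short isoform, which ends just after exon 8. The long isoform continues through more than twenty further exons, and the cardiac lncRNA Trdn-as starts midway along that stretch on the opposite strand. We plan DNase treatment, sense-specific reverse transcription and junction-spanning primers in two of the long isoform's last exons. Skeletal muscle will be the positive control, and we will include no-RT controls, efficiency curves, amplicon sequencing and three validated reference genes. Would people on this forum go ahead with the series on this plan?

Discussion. The number I would write down is a normalized Cq for one junction near the end of Trdn. For it to mean long triadin, the RNA must be sense, spliced, and continuous with the beginning of the gene. Which of those does this plan establish?

Genomic DNA is covered by DNase, junction primers and no-RT controls. Trdn-as itself looks threatening, since reverse transcription is never perfectly strand-specific. But it starts midway and travels back toward exon 8, away from my amplicon, and it would lack the sense splice junction anyway. I can drop that. The short isoform lacks these exons altogether.

That leaves continuity. Could a sense RNA contain the last exons without the first ones? The start of Trdn-as marks an active cardiac promoter inside the gene, and I know mammalian promoters often fire in both directions. A divergent transcript would run in the Trdn sense direction, straight through my target exons. Most such transcripts are quickly degraded, but this one would meet real splice sites and a polyadenylation signal, which could stabilize it. It would pass sense-specific priming and give a perfect amplicon sequence. Skeletal muscle, full of authentic long message, would reveal nothing amiss.

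Would a little of it matter? Long triadin is scarce in heart, so even modest internal initiation could dominate the baseline. A constant contribution would compress fold induction, while a promoter responding to disease could mimic induction. I don't know that this RNA exists, but the risk is credible and every planned control is blind to it.

Simply amplifying a full-length product would show that some long message exists without telling me its share. I need a quantitative comparison across the internal promoter.

So I would hold the series for a pilot on a few control hearts and a few from each model, comparing the distal assay with one spanning the long-specific junction from exon 8 into the downstream stretch, both calibrated to skeletal muscle. If they agree, I would proceed as planned. If hearts show excess distal signal, I would run the 240 with the upstream junction instead.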